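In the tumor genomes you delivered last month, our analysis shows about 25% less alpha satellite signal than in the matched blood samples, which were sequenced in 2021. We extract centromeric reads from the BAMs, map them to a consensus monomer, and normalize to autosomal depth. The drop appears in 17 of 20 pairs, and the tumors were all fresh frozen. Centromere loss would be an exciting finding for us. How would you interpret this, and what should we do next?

My best bet is a batch effect, because tissue type and sequencing date are completely confounded. Satellite coverage is sensitive to extraction, PCR and sequencing chemistry. Processing differences come next, then real loss, which should vary between tumors and chromosomes.

First, recount alpha satellite from all raw reads, trimmed to equal length, with GC-matched normalization. Mapping to a monomer cannot recover reads that the original alignment placed outside your extracted regions, so check the BAM headers for changes in reference, aligner or settings. If the gap closes, the cause was BAM processing or normalization. Also compare library methods and other satellites, and check whether the drop tracks tumor purity and aneuploidy, as real loss should.

The deciding experiment is to prepare four or five pairs together, PCR-free, and sequence them in one run, including one pair without the drop. Re-extract both sample types if possible, and process the reads identically. If the difference survives, confirm it with chromosome-specific droplet digital PCR or centromeric FISH.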